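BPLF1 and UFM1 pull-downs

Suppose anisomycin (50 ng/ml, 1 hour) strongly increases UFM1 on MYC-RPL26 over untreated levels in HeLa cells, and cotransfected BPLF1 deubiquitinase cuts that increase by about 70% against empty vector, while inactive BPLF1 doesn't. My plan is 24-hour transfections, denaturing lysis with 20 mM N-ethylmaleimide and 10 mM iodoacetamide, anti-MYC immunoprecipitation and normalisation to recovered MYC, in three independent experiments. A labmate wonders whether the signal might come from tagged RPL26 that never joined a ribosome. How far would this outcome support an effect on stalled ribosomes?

The obvious reading is that BPLF1 uses its catalytic activity to suppress the RPL26 UFMylation that follows ribosome stalling. Denaturing lysis removes noncovalent partners, the alkylating agents prevent deconjugation in the lysate, and normalising to recovered MYC accounts for differences in expression and recovery.

Your labmate is right that some overexpressed RPL26 may never enter a ribosome, and the immunoprecipitation will collect that too. To undo the interpretation, though, this free pool would have to gain UFM1 in response to anisomycin. The drug acts on translating ribosomes, and the UFM1 ligase complex recognises RPL26 by binding across the assembled 60S subunit at the endoplasmic reticulum. Free RPL26 lacks that docking surface, and unassembled ribosomal proteins are generally degraded quickly. Any that remains would mainly add unmodified MYC signal, diluting treated and untreated samples alike. One hour of low-dose anisomycin after 24 hours of expression is also unlikely to change the incorporated fraction enough to mimic a strong induction. The anisomycin response is thus itself good evidence that the signal comes from ribosomes.

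The straightforward reading holds. If it is consistent across your three experiments, the outcome would be good support for BPLF1 reducing stalling-induced UFMylation of ribosomal RPL26 by about 70%, in a manner that requires its catalytic activity.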